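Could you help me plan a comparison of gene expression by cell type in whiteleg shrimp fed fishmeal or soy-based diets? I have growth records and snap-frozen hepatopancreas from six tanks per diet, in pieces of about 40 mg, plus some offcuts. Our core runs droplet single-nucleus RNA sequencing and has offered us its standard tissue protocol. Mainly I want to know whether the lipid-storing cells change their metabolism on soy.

Your comparison depends first on recovering intact nuclei, so check the core's protocol for detergent and leave it out. Frozen hepatopancreas gives up its nuclei on thawing in buffer. The customary 0.03% Tween-20, with five to ten minutes of mincing, can degrade them beyond use, and you cannot count on inhibitors or later analysis to rescue them.

Make a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, mix 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. For washing, mix equal volumes of stock and water and add RNase inhibitor to 40 U/mL.

1. Transfer a piece directly from dry ice into 1 mL of mincing buffer on ice.
2. Cut it finely with spring scissors for one minute.
3. Pipette for 30 seconds with a P1000 and 30 seconds with a P200. Do not pause for lysis.
4. Strain through 40 µm and then 20 µm mesh to protect the microfluidic channels.
5. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer.
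6. Spin at 500 g for five minutes at 4°C.
7. Resuspend in 20 µL of wash buffer per milligram, which is 800 µL for your pieces.

These are working values with only qualitative support, so begin with the offcuts and stain the product. You want free, smooth nuclei with little debris. Handle them more gently if they bleb or rupture, and compare half-strength with full-strength salts if they swell. A poor yield may mean that nuclei were destroyed, so disrupt more only if you see them trapped in cells or fragments.

Then process both diets in each batch. After sequencing, identify the lipid-storing cluster, sum its counts by tank, and compare diets with tanks as the replicates.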